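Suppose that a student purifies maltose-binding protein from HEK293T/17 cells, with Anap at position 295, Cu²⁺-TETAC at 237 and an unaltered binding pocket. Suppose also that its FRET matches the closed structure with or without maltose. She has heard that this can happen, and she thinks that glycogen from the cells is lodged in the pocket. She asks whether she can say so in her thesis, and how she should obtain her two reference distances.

**Can she name glycogen as the cause?**

She can only suggest it. This protein can read closed and ignore maltose despite thorough washing and ion exchange. A retained ligand is likely but unproven, and the labeled protein might favor closure while empty.

**Can her sugar-free sample represent the open state?**

No. That would put her reference off by about 8 Å.

**What should she do?**

She should introduce W340A, which restores switching without her identifying any ligand. After confirming that maltose increases quenching, she should use no maltose for open and 10 mM for closed.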